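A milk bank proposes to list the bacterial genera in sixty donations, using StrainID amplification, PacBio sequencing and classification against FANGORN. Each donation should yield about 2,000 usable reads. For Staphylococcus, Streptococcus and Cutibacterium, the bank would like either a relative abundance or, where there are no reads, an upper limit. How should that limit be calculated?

A read count reflects only the molecules that survive extraction, amplification, sequencing, filtering and classification. Let p be a genus's true share and q its chance of supplying any one final read. For N independent reads, the probability of zero is (1 − q)^N, approximately exp(−Nq). Setting this to 0.05 gives a 95% upper limit of q ≈ 3/N, or 0.15% here.

Now write q = rp, where r is the genus's recovery relative to the community as a whole. The limit on p becomes 3/(rN). Modest bias changes it modestly, but as r approaches zero the limit becomes useless.

Long 16S-ITS-23S profiling can indeed give no reads for an abundant genus that it detects in other samples, so positive donations cannot establish r. This finding is not yet well replicated, and labs disagree in their results. You must therefore check recovery locally.

Run a mock containing all three genera through the complete workflow in duplicate. Align its reads to the known sequences before and after filtering, and examine the unassigned ones. A pass requires every member near its expected level in both final profiles, meaning that r is roughly one. If processing removes a genus, correct the pipeline and recheck. If the raw reads lack it, confirming absence in milk requires an independent assay that finds it in the mock.

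Cross-check composition and important absences by V3–V4 sequencing of bead-beaten DNA, with blanks for its higher background. Its own detection limit is undetermined, so confirm numerical ceilings by targeted qPCR.

Why would a genus vanish? The cause is unknown. Failed amplification or misclassification might explain it, but so might a poor library or a filter setting, with no general fault in long amplicons.

Use 3/N for strains covered by a passing mock. For everything else, list "not detected by this workflow", with no ceiling until independent measurement supports one.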